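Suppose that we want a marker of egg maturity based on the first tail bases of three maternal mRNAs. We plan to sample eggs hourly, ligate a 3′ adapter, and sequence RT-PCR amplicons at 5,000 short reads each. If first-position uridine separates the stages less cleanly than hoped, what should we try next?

Deeper sequencing is tempting, but leaves the measuring procedure unchanged. Repetition tests only what it allows to vary. In eye-movement modelling, a classification can pass thousands of label shuffles, then lose significance when the model is refitted from another random start.

Extra reads, like extra shuffles, could lend confidence to a marker that reflects the procedure. Ligation-PCR amplicons can report about equal uridine and adenosine at the tail's start where other methods see little uridine. Nobody knows why, and refiltering cannot rule out bias.

Next, therefore, make separate ribodepleted RNA-seq libraries from the same stages. Obtain a few dozen junction-spanning reads per transcript and stage, enough to distinguish half from a few percent. Compare how often non-A bases occur and where, and pursue uridine as a biological marker only if both agree.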